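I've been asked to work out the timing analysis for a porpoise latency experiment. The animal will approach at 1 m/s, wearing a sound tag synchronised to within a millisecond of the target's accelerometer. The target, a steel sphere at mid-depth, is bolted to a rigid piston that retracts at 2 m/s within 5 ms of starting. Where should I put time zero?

Clock mismatch needn't trouble me, given millisecond synchronisation. What I should ask is whether the sensor can fire well before the animal gets a cue. That happens with a slack line, which spends up to a tenth of a second or so tightening and turning a sphere, probably imperceptibly, and thereby inflates the latency.

But it takes free play to create that interval, and a bolted sphere has none. Its first acceleration is already withdrawal, and the range reverses within 5 ms, about two buzz clicks. That is negligible against responses of 50–150 ms. I'll put zero at accelerometer onset, and measure from there to the change in click intervals.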